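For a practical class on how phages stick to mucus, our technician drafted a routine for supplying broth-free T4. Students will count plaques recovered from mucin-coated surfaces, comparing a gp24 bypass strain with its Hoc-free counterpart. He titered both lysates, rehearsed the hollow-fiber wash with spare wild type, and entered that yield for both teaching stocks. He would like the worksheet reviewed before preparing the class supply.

A wild-type rehearsal cannot validate these stocks. Without gp24, the Hoc-free strain may lose infectivity during the wash, and students could mistake fewer plaques for weaker adhesion.

Switch both stocks to gravity size exclusion in the class buffer, pool the void peaks, and match doses using fresh titers. Support for this fragility is limited, so check locally if filtration is still wanted. Repeatedly process aliquots alongside wild type, keeping unpumped controls, and divide final titer × volume by initial titer × volume. Adopt filtration only if enough infectious phage remains.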